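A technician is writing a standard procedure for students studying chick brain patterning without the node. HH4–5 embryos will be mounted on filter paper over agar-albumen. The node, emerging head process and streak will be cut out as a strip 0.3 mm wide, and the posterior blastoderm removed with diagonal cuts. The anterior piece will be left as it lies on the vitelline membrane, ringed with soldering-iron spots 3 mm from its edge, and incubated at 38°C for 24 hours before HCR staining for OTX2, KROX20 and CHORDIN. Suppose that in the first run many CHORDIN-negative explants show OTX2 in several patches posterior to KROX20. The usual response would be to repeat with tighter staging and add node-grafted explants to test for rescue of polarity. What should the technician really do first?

The tempting reading is that, without the node, tissue in the wrong place has adopted an anterior identity. But that assumes that posterior in the fixed explant still means posterior in the original embryo, so I would test the alternatives first.

Could node remnants be responsible? The explants are CHORDIN-negative, which argues against persisting organiser tissue, though it cannot exclude earlier signalling. Loose staging could change how much hindbrain forms, but it does not readily explain several separate OTX2 patches. Heat injury seems unlikely with the spots 3 mm away. Nonspecific HCR signal is possible, but nothing described points to it.

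The geometry is harder to dismiss. Removing the strip leaves a slit with two free flanks, and the diagonal cuts release the tension that held the sheet in shape. The piece stays on the vitelline membrane, where its outer edge can still crawl, and the burns leave it 3 mm of room, which is large compared with the prospective brain. Over 24 hours, spreading and wound contraction could stretch, fold or swing anterior tissue around behind the KROX20 domain. Correctly specified cells would then look like ectopic patches. That is only a risk so far, but an endpoint stain cannot distinguish it from altered fate. Tighter staging would leave it in place, and a node graft could appear to rescue polarity simply by bridging the wound.

I would therefore have the technician first follow a few explants by time-lapse under the present conditions, with dye spots on prospective forebrain and hindbrain, then stain those same explants. If anterior label ends up in the patches, the procedure needs better control of spreading. If the patches arise in tissue that stayed posterior, grafts become worthwhile. I think displacement is the likelier explanation, and I am confident it should be tested before any grafting.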